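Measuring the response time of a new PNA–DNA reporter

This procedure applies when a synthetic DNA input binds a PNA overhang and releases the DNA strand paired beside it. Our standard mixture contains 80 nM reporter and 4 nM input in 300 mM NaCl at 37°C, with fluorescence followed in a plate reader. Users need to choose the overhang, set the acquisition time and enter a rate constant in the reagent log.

1. Give the PNA a ten-base toehold. Its displacement rate continues rising past the six bases that suffice for all-DNA reporters. Avoid purine-rich or self-complementary designs, which can aggregate or fold.
2. Plan on k between 3 × 10⁴ and an optimistic 10⁵ M⁻¹s⁻¹. Borrowing the all-DNA value of 10⁶ underestimates the wait at least tenfold.
3. Calculate t90 ≈ 2.3/(kR), the time to 90% signal at excess reporter concentration R. Our mixture should need about 5 to 16 minutes.
4. Acquire every 15 seconds for at least an hour on the first run. The planning values cover only one sequence family, so yours may be slower.
5. Measure a fully displaced standard matching the input concentration, because a creeping trace is easily mistaken for a plateau.
6. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)] and log k = k_obs/R. Check that 160 nM reporter doubles k_obs, as this calculation assumes.
7. Base subsequent acquisition times on the logged value, since it reflects your own sequence and labels.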